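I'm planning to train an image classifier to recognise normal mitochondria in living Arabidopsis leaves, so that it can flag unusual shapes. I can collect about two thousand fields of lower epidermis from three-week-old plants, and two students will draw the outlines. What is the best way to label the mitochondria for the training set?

Your whole definition of normal will come through one label applied to living cells. If that label changes what it marks, additional images only teach the error more thoroughly. Fly anatomists meet this when a genetic labelling line apparently shortens the neurons it reveals, possibly through toxicity, and brain after brain shows stunted branches.

For you, the tempting label is MitoTracker Red, and the known error runs the other way. It can make Arabidopsis mitochondria look larger and more elongated than protein markers do, though nobody has established why. Your classifier could learn stained shapes and then flag healthy, rounder organelles as defective.

Build the training set from unstained plants stably expressing a bright matrix-targeted fluorescent protein. Because reporters can disturb shape too, check a subset of measurements against an outer membrane marker line. Keep light history constant, since a few hours of high light elongates epidermal mitochondria. Then cross the same matrix reporter into any mutants that you want the classifier to judge.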